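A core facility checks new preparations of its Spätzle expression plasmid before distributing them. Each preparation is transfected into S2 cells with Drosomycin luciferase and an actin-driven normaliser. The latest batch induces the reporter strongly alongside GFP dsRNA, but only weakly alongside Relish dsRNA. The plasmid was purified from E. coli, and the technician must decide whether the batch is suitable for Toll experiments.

1. Does this result show bacterial contamination?

No. Spätzle-driven Drosomycin induction in S2 cells itself requires Relish and Dorsal, making Relish an invalid negative control.

2. Which test should decide?

Silence upstream genes. Toll-driven induction should collapse without MyD88 but persist without Imd or Kenny. Confirm that the last two dsRNAs suppress Attacin A induction by heat-killed E. coli.

3. Will every cell stock behave this way?

Possibly not, since other labs' findings conflict. Check yours by repeating these knockdowns, including Relish and Dorsal, with a trusted plasmid batch.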